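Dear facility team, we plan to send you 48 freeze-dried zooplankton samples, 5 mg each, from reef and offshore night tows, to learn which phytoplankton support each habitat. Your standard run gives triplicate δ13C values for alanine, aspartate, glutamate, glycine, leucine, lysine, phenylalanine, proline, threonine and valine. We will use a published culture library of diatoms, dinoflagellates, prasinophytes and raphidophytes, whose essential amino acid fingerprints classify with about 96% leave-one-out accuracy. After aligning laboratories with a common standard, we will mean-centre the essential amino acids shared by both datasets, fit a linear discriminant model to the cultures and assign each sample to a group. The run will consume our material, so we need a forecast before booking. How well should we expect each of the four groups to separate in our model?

Does the 96% apply to the model you will actually fit? Only if that model retains the measurements that earned it. Our run includes five essential amino acids: leucine, lysine, phenylalanine, threonine and valine. It does not include isoleucine, which is commonly part of these fingerprints, and the library may not include lysine.

How much information would remain? Mean-centring removes one dimension, so five shared amino acids leave 5 − 1 = 4, and four leave 4 − 1 = 3. Four groups need at most three discriminant axes, so separation remains possible. But the count cannot tell me whether the distinguishing signal survives. If one group differs mainly in isoleucine, it could collapse into a neighbour while the others stay distinct.

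Could anything in the plan restore that signal? A common standard corrects laboratory offsets, and triplicates reduce analytical noise, but neither supplies a missing compound. Our nonessential amino acids are poor substitutes because zooplankton remake them.

Can I say which group would suffer? Not from one overall accuracy figure. I would need the culture values, and naming a group without them would be guessing. Fortunately, checking them consumes no sample.

Would good culture separation guarantee good field assignments? It would not, because zooplankton eat mixtures and may draw on sources outside the library, while the model forces every sample into one of four groups. Culture accuracy is therefore an optimistic guide.

What do I recommend? Before booking, restrict the library to the amino acids we share, centre it again and refit. Use the confusion matrix as your forecast for each group, leaving out whole species so that replicate cultures cannot flatter it. If a group you need separates only with isoleucine, arrange a run that measures it before sending material.

My expectation is useful but uneven separation, with a real risk that at least one pair overlaps. I hold that forecast loosely, but I am sure that 96% cannot simply be carried over.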